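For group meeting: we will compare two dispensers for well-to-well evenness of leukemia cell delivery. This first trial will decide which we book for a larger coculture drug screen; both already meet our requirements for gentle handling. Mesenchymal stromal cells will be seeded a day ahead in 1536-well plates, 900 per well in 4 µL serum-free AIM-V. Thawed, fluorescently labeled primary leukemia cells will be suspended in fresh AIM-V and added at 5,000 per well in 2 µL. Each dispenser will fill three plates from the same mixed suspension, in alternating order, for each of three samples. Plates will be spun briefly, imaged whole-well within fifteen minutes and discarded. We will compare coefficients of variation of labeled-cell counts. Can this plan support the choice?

Let's see what could make the variation in counts reflect something other than the dispenser. My first thought is evaporation, since 4 µL sits overnight and the edge wells will lose the most. That could matter for survival in a drug screen, but here you're counting labeled cells within fifteen minutes of adding them. A somewhat drier well still holds however many cells were delivered. The same goes for whether the stroma is thriving in serum-free medium: it's unlabeled, and the leukemia cells needn't attach to it or live on it to be counted.

Could the cells be too crowded to count, so that both machines look artificially even? A well has roughly 2 square millimeters of floor, and 5,000 cells about 8 to 10 µm across would cover something like 12 to 20 percent of it. Some will touch, but that should be countable. The spin brings them down toward one focal plane, and whole-well imaging means that cells pushed to one side are still included. A total of 6 µL also fits a standard well.

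Then there's the noise floor. Random sampling of 5,000 cells gives a coefficient of variation of about 1.4 percent, the same for both machines and small enough to leave a practically important difference visible. With up to 1,536 wells per plate, each plate's value will be estimated precisely, and nine plates per dispenser will show whether a difference repeats.

What about the suspension changing as you work? Thawed primary cells can clump and settle, and labeling can vary between samples. But both dispensers draw on the same mixed suspension in alternating order, so neither consistently gets the fresher cells, and you can compare them within each sample. If cells settle or clog inside one machine during a fill, that's part of the unevenness you want to measure.

Finally, an immediate count won't reveal damage that kills cells later, but you've already established that both handle cells gently enough. Evenness is the remaining question, and you're measuring it with the cells and plate format you care about.

So yes, this plan can support the choice. Run it as planned and book the dispenser with consistently lower variation, or the more convenient one if they're effectively tied.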